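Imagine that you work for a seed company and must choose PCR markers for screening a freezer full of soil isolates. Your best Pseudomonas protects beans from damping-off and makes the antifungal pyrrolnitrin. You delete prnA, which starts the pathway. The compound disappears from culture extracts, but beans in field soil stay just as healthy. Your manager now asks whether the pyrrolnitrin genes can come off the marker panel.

Keep them on for now. Your mutant still has the later enzymes, and if soil neighbors supply an intermediate, it may finish the antifungal there. Even losing a global activator wouldn't guarantee otherwise. So delete prnD, the last step, in the same parent, and compare all three strains in that soil. Then feed each one aminopyrrolnitrin in culture and measure pyrrolnitrin. If only the prnD mutant protects less and cannot convert the precursor, the compound probably matters, and you nearly discarded a useful marker.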